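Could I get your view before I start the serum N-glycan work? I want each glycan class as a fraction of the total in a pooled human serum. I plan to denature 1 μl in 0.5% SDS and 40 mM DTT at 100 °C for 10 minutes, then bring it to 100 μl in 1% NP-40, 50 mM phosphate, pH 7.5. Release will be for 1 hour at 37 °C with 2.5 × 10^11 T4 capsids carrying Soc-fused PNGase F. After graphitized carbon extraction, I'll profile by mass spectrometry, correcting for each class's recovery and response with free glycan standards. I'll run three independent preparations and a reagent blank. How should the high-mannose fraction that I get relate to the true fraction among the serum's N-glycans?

Your high-mannose fraction should be close to the true one, within the scatter of your preparations and the accuracy of your standards. I'd expect a small share, roughly a few percent to a tenth, since serum is dominated by complex glycans.

Your standards correct for extraction and ionisation, but they are already free glycans, so release is the step to think through. I do wonder whether an enzyme fixed to a capsid about 100 nm across could reach some sites less easily than others. To shift your fraction, that would have to leave a substantial amount uncleaved after an hour, with the leftovers enriched in particular classes. With folded proteins I could believe it, because some glycans are hard to reach even for soluble PNGase F. But you are boiling in SDS and DTT, so the substrates are flexible, unfolded chains, and Soc holds the enzyme on the outside of the capsid where they can diffuse up to it. The excess NP-40 protects it from the diluted SDS.

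Then there's the amount. T4 has about 870 Soc sites, so even a tenth of them filled gives roughly 35 pmol of enzyme. A microlitre of serum carries something like a nanomole of N-glycans. Each enzyme therefore needs only a few tens of turnovers in an hour, which leaves plenty of room for slower sites to finish. Once release is essentially complete, differences in rate no longer affect the proportions, so the tether doesn't worry me.

PNGase F handles high-mannose, hybrid and complex glycans alike, and the core α1,3-fucose that blocks it isn't made by humans. Go ahead as planned, subtract the blank, divide the corrected high-mannose amount by the corrected total, and report the mean and spread of the three preparations.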